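A marker is known to be exclusive only where someone has checked. F4/80 is routinely used to identify mouse macrophages, but in the brown fat of chilled mice it also labels dendritic cells. These probably supply most of the dividing cells in the marked pool, so macrophage division is overstated. Controls for nonspecific binding cannot expose an error of this kind, because the unwanted objects really carry the target.

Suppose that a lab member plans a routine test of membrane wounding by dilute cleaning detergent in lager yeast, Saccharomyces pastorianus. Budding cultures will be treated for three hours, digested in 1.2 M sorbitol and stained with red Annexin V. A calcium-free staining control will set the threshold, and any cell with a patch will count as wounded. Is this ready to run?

Here too, one stain decides identity, and the control tests only whether binding is real. Wounds correspond to the macrophages, and bud scars may correspond to the dendritic cells, since they expose phosphatidylserine in untreated baker's yeast. If lager yeast is similar, the detergent will be blamed for traces of ordinary division. A dye test has a separate weakness, because wounds in baker's yeast appear to reseal too fast to admit much. Amend the plan before running it.

1. After 20 minutes in Annexin V, stain with Calcofluor white and image the full cell depth.
2. Inspect mock-treated cells. If the suspicion holds, their patches should lie mostly on chitin rings.
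3. Report the percentage of cells with a patch outside rings. Keep patches on chitin spots, the likely wounds.
4. Give undigested cells DAPI for 15 minutes with nothing, detergent, 20 mM EGTA, or both. EGTA removes the calcium needed for repair, so take high uptake only with both as support for wounding.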